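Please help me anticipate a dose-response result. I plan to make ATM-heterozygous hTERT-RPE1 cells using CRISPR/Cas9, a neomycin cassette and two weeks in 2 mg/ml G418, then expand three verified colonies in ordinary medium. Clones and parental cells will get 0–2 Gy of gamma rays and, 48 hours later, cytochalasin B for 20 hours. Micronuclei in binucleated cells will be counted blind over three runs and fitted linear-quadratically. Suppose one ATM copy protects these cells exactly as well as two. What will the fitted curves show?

The curves for the three clones and the parental cells should essentially overlap. Each will start from a low spontaneous micronucleus frequency and rise with dose, perhaps with slight upward curvature. In the fit Y = c + αD + βD², the coefficients should agree within experimental uncertainty, with no consistent excess in the heterozygotes. Expect β to be the least precise, since 0–2 Gy gives limited information about curvature.

That follows because radiation produces the same initial damage in every line and, on your assumption, one ATM copy handles it as well as two.

The clones have been through editing, G418 and single-colony expansion while the parental cells have not, so it is fair to ask whether that history could separate the curves. It would have to leave a lasting change in DNA repair or checkpoint control. Transfection and drug stress are transient, and expansion in ordinary medium puts many divisions between those treatments and irradiation. The neomycin resistance protein inactivates aminoglycosides and has no recognised role in repairing breaks. An individual colony could carry a chance alteration, but RPE1 is a stable, near-diploid line, and three separate colonies are unlikely to acquire changes that all shift sensitivity the same way. Such an event would appear as one outlying clone.

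You should therefore see ordinary clone-to-clone and run-to-run scatter around a single shared dose-response curve.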